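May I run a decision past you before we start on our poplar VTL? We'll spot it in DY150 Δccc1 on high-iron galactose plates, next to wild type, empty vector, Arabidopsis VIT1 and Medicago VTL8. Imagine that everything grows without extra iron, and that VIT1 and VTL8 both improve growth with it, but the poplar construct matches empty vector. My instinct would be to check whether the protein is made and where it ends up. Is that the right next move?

Yes, it is. I would question the host if this were a negative in BY4741, where Medicago VTL4 and VTL8 show no rescue despite partially rescuing DY150. You will already be in DY150, however, and rescue by VTL8 would show that those very plates can detect a VTL.

That directs attention to the poplar construct. Make a tagged version, induce it with galactose, and look for full-length protein on a western blot. Then use fluorescence microscopy to see whether it reaches the vacuolar membrane. Stay with your strain and run those two checks.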